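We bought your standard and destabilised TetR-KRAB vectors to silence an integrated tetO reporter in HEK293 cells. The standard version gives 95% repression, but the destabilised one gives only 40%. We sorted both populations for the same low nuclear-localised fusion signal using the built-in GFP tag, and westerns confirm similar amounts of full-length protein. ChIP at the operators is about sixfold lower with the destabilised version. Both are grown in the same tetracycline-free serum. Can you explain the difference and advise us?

The likeliest explanation is that the destabilised repressor is degraded while bound, emptying the operators. Degradation acts as an extra off-rate, raising the apparent Kd by the factor 1 + kdeg/koff (degradation rate over dissociation rate). A slowly dissociating protein like TetR can therefore occupy fewer sites at the same low concentration, and sixfold lower occupancy could readily explain the weaker repression.

How much this contributes in your cells is uncertain, so check it alongside the alternatives.

- If turnover is responsible, a weaker degron should help. Repeat the ChIP after two to four hours of 10 µM MG132, comparing at matched GFP to allow for the rise in protein.
- The tag may impair TetR folding or dimerisation, and GFP and westerns also count inactive protein. Compare extracts in a tetO gel shift with equal fusion protein, using doxycycline as a specificity control. Weaker binding would favour moving the tag or lengthening its linker.
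- The tag may mask the ChIP epitope and separately hinder KRAB. This is less likely, and a second antibody would check the masking.

If you want low repressor levels, express the standard version from a weak promoter. Release it with 0.1 to 1 µg/ml doxycycline, bearing in mind that prolonged KRAB silencing can reverse slowly or incompletely.

If you need rapid clearance, sort the destabilised cells into low, medium and high GFP populations and measure repression after five to seven days, since turnover matters little once the operators are saturated. If higher expression restores silencing, use that gate, checking that the reporter still recovers quickly enough. If your version uses a stabilising ligand, titrate that too.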